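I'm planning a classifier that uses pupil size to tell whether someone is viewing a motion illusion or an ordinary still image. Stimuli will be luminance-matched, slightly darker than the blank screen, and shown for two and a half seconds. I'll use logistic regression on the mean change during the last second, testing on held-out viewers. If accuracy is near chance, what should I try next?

Your only input comes from the tail of an evoked response. Groups that differ at first can converge as they recover, and no model can retrieve a difference absent from its input. Plant biologists meet this when rapamycin checks root growth only briefly, possibly because it comes out of solution, leaving sensitive and tolerant lines with similar final lengths.

For you, the temporary check is a constriction to illusions. The pupil begins reopening at about one second, before your window starts, so you might wrongly decide that it carries no category information.

Restore the discarded samples before trying another algorithm, because responses can become category-specific just 350–500 ms after onset. Give the model two features: mean baseline-corrected diameter over the complete presentation, and the slope across approximately 400–650 ms. Confirm that interval using training viewers only. If accuracy improves, challenge the model with patterns that resemble your illusions in colour, shape, contrast and spatial frequency but look still. Should it label those as illusions too, it is probably detecting image properties rather than perceived motion.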